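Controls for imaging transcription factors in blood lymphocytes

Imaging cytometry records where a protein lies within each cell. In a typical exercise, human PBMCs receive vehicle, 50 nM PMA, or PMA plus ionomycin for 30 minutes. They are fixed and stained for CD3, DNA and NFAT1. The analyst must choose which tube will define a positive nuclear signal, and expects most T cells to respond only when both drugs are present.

The choice follows from the pathway that controls the stained protein. For NF-κB, assuming that both drugs are necessary underestimates the response. Half an hour of PMA by itself lowers IκBα and raises phospho-p65 across virtually the entire T cell population, through protein kinase C.

Here the protein is NFAT1, and the conventional expectation holds. NFAT1 enters the nucleus after dephosphorylation by calcineurin, which requires a rise in cytosolic calcium. Ionomycin provides that rise, whereas PMA does not.

Use the combined treatment as the positive control. Select focused, single, CD3-positive cells and calculate the similarity between the NFAT1 and DNA images for each cell. Higher similarity indicates more nuclear protein. Establish the resting distribution from the same donor's vehicle tube, then report the change in median score for each treatment. Inspect representative images to confirm that high scores reflect nuclear staining, since lymphocytes have little cytoplasm.

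NFAT1 should remain largely cytoplasmic with PMA alone, and this calls for no troubleshooting. If it remains cytoplasmic with both drugs, check the ionomycin and the calcium content of the medium.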